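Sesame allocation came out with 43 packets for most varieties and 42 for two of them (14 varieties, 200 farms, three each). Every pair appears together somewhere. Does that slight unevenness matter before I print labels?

No, it doesn't matter, so go ahead and print. Your 200 farms need 600 packets, which cannot be divided equally among 14 varieties. Twelve varieties with 43 packets and two with 42 is the most even split possible. One packet fewer increases a standard error by only about one percent, and the usual ranking and mixed model analyses handle unequal numbers without adjustment.

Having every pair together somewhere also means the design is well connected, so all varieties can be compared. Each of the 91 pairs meets six or seven times on average, and those counts need not be identical either.

While the file is open, confirm that each farm has three different varieties and that each variety falls in positions A, B and C about equally often, roughly 14 times each. Then save a fixed copy of the allocation and print from that, since rerunning the randomisation could give you a list that no longer matches the labels.

Put the farm number and plot letter on every label, keeping variety names on the master list if farmers are to judge blind. Sorting the labels by variety lets you fill all the packets from one seed lot before opening the next, which helps because sesame lots can look identical. Keep a little spare seed of each for replacements.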